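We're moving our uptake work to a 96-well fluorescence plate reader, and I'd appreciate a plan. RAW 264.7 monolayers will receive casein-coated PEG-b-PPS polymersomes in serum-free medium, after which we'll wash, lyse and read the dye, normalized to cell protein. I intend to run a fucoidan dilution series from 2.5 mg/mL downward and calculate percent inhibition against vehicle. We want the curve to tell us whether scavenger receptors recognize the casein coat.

Give half the plate to uncoated polymersomes, with an identical dilution series and their own vehicle wells. Percent inhibition assumes that fucoidan only blocks, but at high dose it increases bare polymersome uptake by these cells in serum-free medium. The reason is unknown. If casein-coated particles get the same push, it could flatten your curve despite real blockade, although that masking has not been demonstrated.

Wash the monolayers to remove serum. Apply fucoidan or vehicle for 30 minutes and then particles for 2 hours, both at 37 °C. Wash, lyse and read as planned, subtracting the signal from particle-free cells. At each dose, divide the corrected, normalized signal by the vehicle value for the same particle type. Do this for every surface chemistry, and check viability and surface SR-A1 in parallel wells.

Keep your top dose. In this system, inhibition of coated particles appears at 2.5 mg/mL but not at 0.25 or 0.025 mg/mL, so negatives at the dilute end mean little.

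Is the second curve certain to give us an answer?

No. It reveals what fucoidan does without casein, but it cannot show that coated particles receive an equal boost. You therefore can't subtract one curve from the other and call the remainder receptor-mediated uptake. What it does tell you is which conclusions you can defend.

Compare the two at each dose. A bare ratio above one with a coated ratio below one supports a casein-dependent, fucoidan-sensitive route. A raised bare ratio with a coated ratio at or above one leaves receptor involvement undecided. A bare ratio near one gives no sign of this problem, and one clearly below it means casein alone cannot be credited for the inhibition.

Before naming SR-A1, you would need a specific test, with knockdown or a blocking antibody worth trying first. For this plate, run both series and report the curves together.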